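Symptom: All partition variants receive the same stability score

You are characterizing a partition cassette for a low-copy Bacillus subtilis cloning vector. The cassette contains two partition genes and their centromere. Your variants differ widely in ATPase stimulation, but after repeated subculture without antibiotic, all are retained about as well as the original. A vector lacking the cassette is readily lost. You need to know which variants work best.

**Likely cause:** Expression next to the centromere can conceal weak alleles, and a constitutive promoter may not help.

**Remedy:** Supply each whole operon from a second, compatible low-copy plasmid to a centromere-only vector lacking killing genes. Set expression so wild type stabilizes fully, then select only for the supplier. Compare L = 1 − (Fₙ/F₀)^(1/n) with wild-type and empty-supplier controls, where F is the retaining fraction and n counts generations.

**Limits:** This approach rests on mini-F, so compare and report both layouts. Your original rates still describe the intact vector's stability.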